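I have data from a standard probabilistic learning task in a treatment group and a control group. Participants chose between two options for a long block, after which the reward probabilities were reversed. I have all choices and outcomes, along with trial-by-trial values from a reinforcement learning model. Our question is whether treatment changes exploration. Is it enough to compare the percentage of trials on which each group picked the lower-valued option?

That percentage cannot settle it. After reversal, the lower-valued option is usually the former favourite, so stronger habit raises the score even when exploration is unchanged. Values adapt quickly, whereas habit can linger for dozens of trials. Keeping only late or post-crossover trials preserves the ambiguity, as does fitting separate learning rates for positive and negative prediction errors.

I would proceed as follows.

1. Label each participant's preferred option before reversal as "old", and extract the values, Q, as they stood before each choice.

2. After reversal, calculate the proportion choosing old among trials with Q(old) < Q(new), and the proportion choosing new among trials with Q(new) < Q(old). Give both denominators. The former mixes habit and exploration. The latter opposes habit, but has few trials and can reflect quick relearning.

3. Calculate the lower-value choice rate before reversal, once learning has levelled off. This is cleaner because habit and value point the same way. A general increase in randomness should appear in both phases. Extra choices of old only after reversal, particularly in runs despite losses, suggest habit or slow relearning.

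4. Refit the entire session with a choice trace for each option. Start it at zero and update H ← H + η(c − H), where c is 1 for the chosen option and 0 for the other. Use P(old) = logistic(βΔQ + κΔH), with differences taken as old minus new. Estimate η, because one-trial stickiness misses slow habits. Lower β means more randomness, and higher κ means stronger habit. Cross-validate hierarchical models in which the groups differ in β, κ or learning rates.

5. Test the procedure, since it is not a validated correction. On your own schedule, simulate groups differing only in habit, then only in randomness, and repeat everything above. If you cannot tell them apart, call your result a "lower-value choice rate" and present both explanations.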